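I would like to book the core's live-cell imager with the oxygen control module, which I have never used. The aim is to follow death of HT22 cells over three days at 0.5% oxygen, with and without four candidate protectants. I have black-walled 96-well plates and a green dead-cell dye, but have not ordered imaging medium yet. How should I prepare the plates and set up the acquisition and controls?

Book a three-day pilot without compounds before the full experiment, and ask the core to confirm that the module holds 0.5% oxygen with 5% CO2 and has enough nitrogen for the run. Order phenol red-free, bicarbonate-buffered DMEM, such as FluoroBrite, and add glutamine and 10% FBS. Removing serum can blunt hypoxic injury in a dividing neuronal line, probably because resting cells spend less ATP making protein. Some other cell types die more without it, so pilot HT22 with and without serum, with normoxic controls for both. High glucose can keep hypoxic HT22 cells alive, so also get a phenol red-free version with 1 g/L glucose to compare.

Seed the day before, trying 1,000, 2,000 and 4,000 cells per well, since HT22 cells overgrow quickly. Your plates need clear bottoms. Use the inner 60 wells with 200 µL each and fill the rest with PBS to limit evaporation. Add the dye at its lowest recommended concentration, checking in the pilot that it is harmless over three days. Choose conditions giving about 40 to 60% death.

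For the main run, test each candidate at four concentrations in triplicate, with matched DMSO at 0.1% or less. That leaves 12 wells for scattered vehicle controls, detergent-killed cells and medium blanks. Keep a duplicate plate in a normal incubator and image it daily to reveal compound toxicity. Check beforehand whether any candidate fluoresces green.

Warm the imager for at least an hour, fill its humidifier and let the plate settle for 30 minutes before focusing. Take phase and green images at 10x, with three or four fields per well every two hours, using autofocus. Keep the illumination low, and set exposure so that killed cells do not saturate. Medium can take hours to lose its oxygen, so pre-equilibrate it if possible, log the oxygen level and keep the chamber shut.

Plot green objects over time, then add Hoechst at the end to obtain the percentage dead, because a compound that merely slows growth also gives fewer dead cells. Repeat on three separate occasions. If the pilot shows little death, confirm hypoxia with a hypoxia probe, then reduce glucose further. Cut serum only if doing so increased hypoxic death in your pilot.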